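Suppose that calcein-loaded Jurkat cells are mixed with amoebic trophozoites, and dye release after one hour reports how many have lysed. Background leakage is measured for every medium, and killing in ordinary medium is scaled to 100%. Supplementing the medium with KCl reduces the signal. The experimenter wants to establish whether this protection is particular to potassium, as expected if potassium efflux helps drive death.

Most people would first compare 50 mM KCl with 50 mM NaCl. Yet sodium can protect too, so each salt follows its own curve, y = B + (100 − B)/(1 + (c/M)^h). Here c is added cation, M is the half-inhibitory concentration, B is residual killing and h is steepness.

For simplicity, take B = 0 and h = 1, and call the potassium and sodium midpoints K and N. Subtracting the curves gives

gap = 100c(N − K)/[(c + N)(c + K)].

As c becomes large, the gap shrinks toward zero even though N and K differ. A high dose thus hides selectivity, whereas N/K preserves it.

Estimating that ratio requires doses on both sides of each midpoint. Measure zero and a doubling series from roughly 1.5 to 50 mM for KCl, NaCl and choline chloride, then fit the full equation. Control-to-KCl ratios convincingly above one indicate selectivity if potassium sulfate, matched for potassium, tracks KCl.

Setting the gap's derivative to zero gives c = √(KN), the best follow-up dose when N belongs to the stronger control. Locating the effect in the host still requires a test such as channel silencing.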